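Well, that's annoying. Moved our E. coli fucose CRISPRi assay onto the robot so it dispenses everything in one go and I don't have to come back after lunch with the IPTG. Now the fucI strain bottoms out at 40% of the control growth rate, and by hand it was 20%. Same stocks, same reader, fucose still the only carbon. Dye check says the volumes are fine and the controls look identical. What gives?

My bet is the IPTG timing, since the cells used to get a morning in fucose before induction and now get both together. When the target is needed to use the sole carbon source, inducing at inoculation can give a weaker slowdown than inducing in early exponential growth. I'd consider these causes, in order:

1. You're now inducing during lag. This may let weakly repressed cells dominate without any mutation, though the mechanism is unproven. Mutant escapers could also get a head start. Suspect those if growth speeds up late, and restart from fresh colonies.
2. You're now measuring a different stage of growth. Freshly inoculated cells may still be using reserves or carried-over carbon, which bypass FucI and would previously have run out by lunch. Use washed, exponential cells from minimal medium, and compare rates over the same OD range, several doublings after induction.
3. The cells are getting less IPTG. A dye check can miss a wrong working dilution or poorly mixed reservoir, and your controls wouldn't notice either. Recalculate the final concentration and add a mixing step.

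To separate these, run one plate from a single preculture, comparing robot and hand setup, each with IPTG at the start or after lunch. Add no-fucose wells to reveal carryover. If the 40% follows the robot, check IPTG delivery. If it follows timing, retest a few recovered colonies by the old protocol, where mutants will have lost the slowdown and cells that were only weakly repressed should show it again.

If only late addition restores 20%, schedule it on the robot or a reader injector, or let the cells spend the morning in fucose before the robot run. Aim for when ln(OD) starts rising linearly, with more than three doublings left to dilute existing FucI.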